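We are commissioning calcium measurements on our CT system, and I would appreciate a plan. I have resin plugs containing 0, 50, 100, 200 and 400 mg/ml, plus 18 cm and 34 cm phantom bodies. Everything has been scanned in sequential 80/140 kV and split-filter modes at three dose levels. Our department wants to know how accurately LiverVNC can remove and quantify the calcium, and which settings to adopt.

Each plug yields two attenuation readings, and LiverVNC separates out calcium along a line whose slope is the ratio you supply. By default, it also modifies that slope for size by an amount suited to iodine, overshooting for calcium.

First, fit low-energy against high-energy HU for each body and mode. Look at the trends before forecasting errors, as the larger body may raise the sequential slope while lowering the split-filter slope. Other scanners may differ from the one on which this advice rests.

If yours follows that pattern, default processing at 34 cm should leave sequential plugs bright and recover only about four fifths of their calcium. Split-filter plugs may reach the scale's ceiling or floor, apparently because the working ratio approaches or crosses one.

For routine use, turn iodine beam-hardening correction off and supply the matching slope. Set fat and resin as bases, calibrate enhancement for each size and mode, and confirm that subtracted plugs match your zero plug. Spend little time on dose, which barely affects the bias.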